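A neuron still firing after twenty minutes in the blocker ZD7288 seems not to need the targeted current. Yet in thick, cool spinal slices, block can take over an hour, probably partly because the drug penetrates slowly.

Likewise, fly cells given the protein-breakdown inhibitor MG132 as their chromosomes separate finish dividing, although some human cells arrest. Fly cells do arrest if dosed 30–60 minutes earlier, probably because uptake is slow. Both times, a borrowed timetable disguises delay as indifference.

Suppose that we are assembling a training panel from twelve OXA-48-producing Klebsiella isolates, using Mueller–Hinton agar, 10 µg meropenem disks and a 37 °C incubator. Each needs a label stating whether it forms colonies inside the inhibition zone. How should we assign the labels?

A negative label rests on something failing to appear, and whatever is slow fails an early inspection. Here, survivors under meropenem correspond to the slow cells, and the customary overnight reading, suited to the uninhibited lawn, is the borrowed timetable. Some colony formers would be labelled negative.

In these producers, colonies invisible at 20 hours can appear by 40. Measure and photograph zones at 18–20 hours, call clear ones undetermined, and reincubate to 40 hours in total. Because waiting might also let the drug decay, keep a susceptible strain and a disk of 10 µg meropenem plus 5 µg avibactam equally long. Both zones should stay clear. Label an isolate screen-negative only if its meropenem zone is still empty at the second reading.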